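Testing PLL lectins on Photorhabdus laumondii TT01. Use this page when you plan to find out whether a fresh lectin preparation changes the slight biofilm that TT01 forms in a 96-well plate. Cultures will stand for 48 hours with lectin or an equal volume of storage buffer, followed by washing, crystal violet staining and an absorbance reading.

1. Process both treatments and their sterile counterparts together, at least in triplicate, so that handling is equal.

2. Inspect raw values first. Sterile lectin wells outstain lectin-treated TT01, so subtracting them yields an impossible negative biofilm.

3. Reject any blank clearly above its culture. Whatever holds the extra dye, that reading is not the culture's background, and zeroing negatives only hides this.

4. Judge your preparation by the simple option of comparing raw lectin and buffer cultures for a staining difference, and list the sterile values separately so that readers see the interference.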